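Detectors recognise features, and a target missing the right feature is reported as absent. Chemists test whether a sugar chain ends in galactose by seeing whether an enzyme clips it off. Certain zebrafish egg chains, tipped with two linked galactoses, resist the clipping. They score negative while ordinary controls behave perfectly.

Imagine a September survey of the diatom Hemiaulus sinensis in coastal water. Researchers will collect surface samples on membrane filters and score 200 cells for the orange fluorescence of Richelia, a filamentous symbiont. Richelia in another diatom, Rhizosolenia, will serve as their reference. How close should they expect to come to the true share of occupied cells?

Their reference vouches for just one variety of the target, leaving others free to slip past. Colour here does the enzyme's job, and Rhizosolenia is the well-behaved control. The estimate could be accurate, or so low that a common partnership looks rare.

A close relative justifies checking. In Hemiaulus hauckii blooms near 30°N in the North Pacific, Richelia can glow only red and be undetectable on filters, though over 99% of hosts harbour it. That need not hold for H. sinensis.

To find out, count living cells on glass, crush them gently and spread their contents. Using optics that transmit red, look for filaments of any colour tipped by a heterocyst, a distinctive nitrogen-fixing cell. If this reveals more than the filters do, take the occupied share from crushed cells, and get abundance by multiplying average heterocysts per host by hosts per litre.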